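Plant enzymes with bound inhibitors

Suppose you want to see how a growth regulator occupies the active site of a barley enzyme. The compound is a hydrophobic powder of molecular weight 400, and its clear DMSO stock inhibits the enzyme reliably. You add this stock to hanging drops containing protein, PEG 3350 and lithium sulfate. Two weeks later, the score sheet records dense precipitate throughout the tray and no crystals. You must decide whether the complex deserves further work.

Writing off the complex would blame the protein for what may be a failure of the solvent. Once diluted in the drop, DMSO loses most of its dissolving power, and the compound can precipitate heavily enough to prevent crystal growth. Lowering the dose risks empty binding sites, so change the stock solvent first.

Combine 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. Dissolve the dry regulator in this mixture at 10 mM, which takes 250 µl per milligram. Add 0.2 µl to a drop made from 1 µl protein at about 10 mg/ml and 1 µl reservoir, then equilibrate as usual. Cremophor, a surfactant, probably holds the diluted compound in micelles.

The recipe has little evidence behind it, so run it beside DMSO, with protein-free and compound-free drops for each. Precipitate in the former indicates insoluble compound, and in the latter suggests that the protein tolerates the solvent or reservoir poorly. Verify binding in any crystals with an omit map.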